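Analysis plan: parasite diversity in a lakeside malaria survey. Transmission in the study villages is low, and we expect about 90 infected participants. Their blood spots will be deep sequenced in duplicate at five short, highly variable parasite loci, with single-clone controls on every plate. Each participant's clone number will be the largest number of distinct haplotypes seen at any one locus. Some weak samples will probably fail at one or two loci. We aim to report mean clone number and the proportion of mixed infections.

Clone numbers will be counted directly, with no upper limit imposed. A limit matters when THE REAL McCOIL's categorical method infers clone number jointly with allele frequencies from biallelic calls. At low transmission, a generous maxCOI can then allow very high estimates for samples without heterozygous calls, particularly those with many missing or minor-allele calls, and a locally realistic cap reduces the error. Our counts involve no such fit. Every counted clone requires an observed haplotype, and a failed locus cannot raise the maximum.

We will therefore follow the standard procedure.

1. We will remove chimeras and apply read thresholds set from the controls.
2. We will retain haplotypes found in both duplicates.
3. We will take each participant's highest count across successful loci and record how many loci succeeded.
4. We will report the mean and the proportion above one, with confidence intervals, among infected, genotyped participants.

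High counts that pass these filters will be kept. We will note that counting can miss clones that are scarce or share haplotypes.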